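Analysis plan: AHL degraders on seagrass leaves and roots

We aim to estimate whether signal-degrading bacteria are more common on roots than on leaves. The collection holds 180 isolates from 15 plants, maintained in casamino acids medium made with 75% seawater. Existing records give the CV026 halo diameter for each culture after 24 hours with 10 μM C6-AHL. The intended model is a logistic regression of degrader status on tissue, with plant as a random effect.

The natural first move is to code every missing halo as a degrader. However, this seawater medium can erase the CV026 response without cells, hiding any tissue difference. Unless sterile medium incubated with AHL for 24 hours gives a strong halo, we will replace those records. We will grow isolates as before, pellet them, remove all medium and resuspend them in phosphate-buffered saline (PBS) with 10 μM C6-AHL for 24 hours at 30°C. Scores will enter the model only when identically incubated, cell-free PBS with AHL produces a clearly purple halo.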